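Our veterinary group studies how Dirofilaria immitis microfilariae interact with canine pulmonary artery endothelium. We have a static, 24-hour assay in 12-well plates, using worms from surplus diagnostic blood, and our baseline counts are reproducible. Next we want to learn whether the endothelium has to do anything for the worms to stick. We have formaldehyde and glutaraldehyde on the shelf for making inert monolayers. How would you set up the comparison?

The usual approach is to compare fixed cells with live ones, but fixation can change the binding surface as well as stop the cells. With Brugia malayi on umbilical vein endothelium, aldehydes can increase adherence tenfold or more. Such a gain could hide a real need for cell activity. The evidence is thin and mixed across laboratories, so test fixation and metabolic inhibition afresh in your canine system.

First, make your inert monolayers without fixative. Expose confluent cells to a range of sodium azide doses, extending into millimolar levels, for two hours at 37°C. Wash five times with warm phosphate-buffered saline. Select the lowest dose that shuts down metabolism and leaves the sheet confluent.

Second, verify that state in companion wells after washing and again at 24 hours. Azide inhibition can reverse, and recovered cells cannot answer your question. Watch the worms too, since sluggish movement may signal carryover.

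Third, run live, azide-treated and coated cell-free wells side by side. Keep serum lot, concentration and heat treatment the same, because complement can promote attachment. High cell-free counts suggest damaged worms.

Fourth, include fixed wells solely to examine surface modification. Adjust the inoculum so that live counts clear background and a tenfold or larger rise would remain countable, with many worms still free.

Finally, preset an equivalence margin and base the number of independent experiments, n, on the azide comparison. Take d = ln(treated count/live count) from each experiment. Exponentiate mean(d) ± t × SD(d)/√n, using n − 1 degrees of freedom, for a 90% interval.

An azide interval wholly inside your margin indicates that ongoing metabolism is unnecessary. Reduced binding, with intact monolayers and healthy worms, suggests that activity contributes. A rise in fixed wells alone points to fixation chemistry.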